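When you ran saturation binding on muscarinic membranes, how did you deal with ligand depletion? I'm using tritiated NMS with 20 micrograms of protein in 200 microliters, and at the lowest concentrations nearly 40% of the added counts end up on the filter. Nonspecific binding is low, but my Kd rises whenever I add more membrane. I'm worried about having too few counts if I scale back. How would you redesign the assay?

I haven't run assays myself, but the best fix is more volume, which reduces depletion without sacrificing receptor counts.

1. Keep 20 µg of protein and use 2 ml at the same NMS concentrations. That should bring 40% bound below 10%.
2. Cover roughly 0.01 to 3 nM, defining nonspecific binding with 1 µM atropine.
3. Incubate for two to three hours at room temperature, confirming that the lowest concentration has plateaued.
4. Count aliquots of what you add, and subtract bound to get free ligand.
5. Repeat with half the membrane. An unchanged Kd shows you've solved it.

If you're limited to plates, use 10 µg in 1 ml deep wells and count longer. Fit any remaining depletion with a model that explicitly accounts for it.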